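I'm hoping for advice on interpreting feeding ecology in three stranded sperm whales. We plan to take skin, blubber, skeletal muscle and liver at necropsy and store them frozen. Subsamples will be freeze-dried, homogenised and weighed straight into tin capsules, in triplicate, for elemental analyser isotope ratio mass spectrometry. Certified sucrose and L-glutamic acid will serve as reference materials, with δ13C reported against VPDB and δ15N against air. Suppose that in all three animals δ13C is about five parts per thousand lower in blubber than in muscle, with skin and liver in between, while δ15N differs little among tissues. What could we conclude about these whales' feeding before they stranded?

Combustion measures all the carbon in the capsule, and freeze-drying leaves the fat in. Lipid is roughly 6–8‰ lower in δ13C than protein and contains little nitrogen, so fat-rich blubber should read several parts per thousand below muscle with δ15N barely affected. That matches your pattern in direction and size, and the reference materials cannot correct it. You therefore couldn't infer a change in diet or feeding area before stranding. Check C:N ratios, where values above about 3.5 suggest appreciable lipid, then remeasure δ13C on lipid-extracted subsamples, keeping untreated material for δ15N. The similar nitrogen values give no sign of a major trophic shift, though they cannot exclude one.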